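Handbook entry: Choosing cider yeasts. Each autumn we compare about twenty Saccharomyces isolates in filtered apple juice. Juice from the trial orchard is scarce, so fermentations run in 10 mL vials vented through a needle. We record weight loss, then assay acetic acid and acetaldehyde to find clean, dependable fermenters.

People usually shake vials for uniformity, but this increases scatter, probably through oxygen uptake.

1. Ferment 5 mL without shaking, the most repeatable setup known for these vials in grape must.
2. Never substitute shaken vials. At 5 mL, acetic acid tends to fall. At 3 mL, it and acetaldehyde far exceed wine levels.
3. Judge end products too, because mean CO2 curves can still match larger shaken vessels.
4. Check beforehand, since laboratories disagree and cider may differ. Run four isolates, six vials each, still and shaken, and keep the condition with the lowest relative scatter.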